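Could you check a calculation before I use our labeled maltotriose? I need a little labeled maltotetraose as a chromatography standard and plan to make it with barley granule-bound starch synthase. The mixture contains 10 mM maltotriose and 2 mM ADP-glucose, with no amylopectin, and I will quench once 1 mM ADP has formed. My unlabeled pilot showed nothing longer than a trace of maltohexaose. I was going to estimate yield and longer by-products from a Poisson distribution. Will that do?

Yes, use the Poisson estimate. It becomes unreliable for this enzyme when chains reach about eight glucose units, where activity rises sharply and elongation appears to turn processive. Your products end at six units. Across that range, rates are nearly equal and the enzyme behaves as though it releases the chain after each addition.

1. Calculate the mean number of additions per chain. With 1 mM glucose transferred to 10 mM acceptor, m = 0.1.

2. Apply P(j) = exp(−m)m^j/j!, where j is the number of glucoses added. Multiplying by 10 mM predicts about 9.05 mM unused maltotriose, 0.90 mM maltotetraose and 0.045 mM maltopentaose.

3. Run the labeled reaction under the pilot conditions and quench at your chosen point, when half the donor remains.

4. Separate the sugars, collect the maltotetraose and recover the unused maltotriose for another batch.

Maltotetraose should make up about 95% of the extended chains. Choose your volume on the basis of 0.9 micromoles per milliliter, with an allowance for purification losses.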